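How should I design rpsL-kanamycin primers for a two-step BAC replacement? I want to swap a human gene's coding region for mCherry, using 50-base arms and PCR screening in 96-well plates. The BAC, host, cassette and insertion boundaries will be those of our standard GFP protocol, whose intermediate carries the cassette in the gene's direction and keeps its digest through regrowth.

Best answer: You are placing a disposable part in DNA that bacteria must maintain until the next step, and such a part's orientation can determine whether the intermediate is recoverable. At human transthyretin, for unknown reasons, this cassette fails facing with the gene and works facing against it. An untested locus therefore calls for both designs.

Yours has a precedent, though. The reporter only arrives in the second step, so your intermediate will be the very molecule that your GFP protocol already propagates stably.

Use the usual same-direction design. The forward primer is the upstream arm followed by the cassette's first 24 bases. The reverse primer is the reverse complement of the downstream arm followed by the reverse complement of the cassette's last 24. Verify clones as usual, then exchange for mCherry.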